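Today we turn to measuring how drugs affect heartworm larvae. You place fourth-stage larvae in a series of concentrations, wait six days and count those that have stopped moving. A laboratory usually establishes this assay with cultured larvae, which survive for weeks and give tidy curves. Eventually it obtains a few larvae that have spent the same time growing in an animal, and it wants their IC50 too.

The natural first move is to put the known IC50 in the middle of the plate. But consider the worms behind that number. Cultured larvae reach only about half the normal length, often moult incompletely and have deteriorating guts and cuticles. They are probably just easier to paralyse. With moxidectin, allow for host-reared larvae needing a couple of hundred times more.

Instead, make the old IC50 your lowest dose, and extend to 300–1,000 times that, as far as the compound dissolves in complete medium. Spend most of your larvae near the upper end. Give controls the highest solvent concentration, and run cultured larvae beside them, comparing size and moulting. Few drugs have been examined this way, so that pairing is how you learn the shift for yours.

Then model the percentage immotile at concentration C as bottom + (top − bottom) × C/(IC50 + C). If you never immobilise half, say only that the IC50 lies beyond your usable range. And remember that a drug that paralyses poorly in a well can still reduce worm numbers in an animal.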